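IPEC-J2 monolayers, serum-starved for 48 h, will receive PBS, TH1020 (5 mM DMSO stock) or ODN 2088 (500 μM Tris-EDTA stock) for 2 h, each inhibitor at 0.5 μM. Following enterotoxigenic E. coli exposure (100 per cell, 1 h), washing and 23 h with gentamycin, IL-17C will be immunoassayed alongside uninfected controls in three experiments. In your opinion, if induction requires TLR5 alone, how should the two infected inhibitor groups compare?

The comparison turns on what each compound blocks. TH1020 interferes with flagellin signalling through TLR5, whereas ODN 2088 inhibits endosomal nucleic acid sensing, chiefly through TLR9 and also TLR7/8. If TLR5 alone is required, only TH1020 acts on the route from bacteria to IL-17C.

Since your control is PBS and the inhibitors come in different solvents, it is worth asking whether the vehicles could create or hide a difference. Diluting TH1020 from 5 mM to 0.5 μM leaves 0.01% DMSO, roughly ten to a hundred times below the levels at which effects on cytokine output usually become a concern. The ODN is diluted a thousandfold, so standard Tris-EDTA contributes about 10 μM Tris and 1 μM EDTA. Against a buffered medium containing roughly millimolar calcium and magnesium, that cannot appreciably shift the pH or loosen junctions. Neither solvent is a plausible explanation for a difference between your groups.

The other consideration is how complete the blockade will be. At 0.5 μM, TH1020 is roughly in its half-maximal range against human TLR5, its potency on the pig receptor may differ, and washing removes free inhibitor unless you replace it. However, it is present before and during the main flagellin exposure, and the same wash removes most bacteria and free flagellin. This should limit the size of the reduction without changing its direction.

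I would therefore expect the infected TH1020 group to secrete less IL-17C than the infected ODN 2088 group, which should stay close to the infected PBS group. The TH1020 values may well remain above the uninfected baseline, and that residual induction would not by itself implicate a second receptor.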